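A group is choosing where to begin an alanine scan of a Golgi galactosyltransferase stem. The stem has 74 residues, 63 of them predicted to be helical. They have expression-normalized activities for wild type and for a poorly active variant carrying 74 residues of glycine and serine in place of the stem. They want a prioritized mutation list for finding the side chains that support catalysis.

The scan presumes that sequence matters, but the variant's activity reflects geometry too. Helical residues span about 1.5 Å and extended ones 3.5 Å, so the swap increased maximum reach from roughly 130 to 260 Å. Overlong tethers can themselves reduce activity.

Equating reaches gives 3.5 × linker residues = 1.5 × 63 + 3.5 × 11, or 38 residues. Because flexible chains coil, this is only an unvalidated starting point.

First compare linkers of 4, 38 and 74 residues, and judge by the best. If any rescues fully, the stem has no side chains essential for activity under those conditions. Otherwise, try lengths near the best before scanning.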